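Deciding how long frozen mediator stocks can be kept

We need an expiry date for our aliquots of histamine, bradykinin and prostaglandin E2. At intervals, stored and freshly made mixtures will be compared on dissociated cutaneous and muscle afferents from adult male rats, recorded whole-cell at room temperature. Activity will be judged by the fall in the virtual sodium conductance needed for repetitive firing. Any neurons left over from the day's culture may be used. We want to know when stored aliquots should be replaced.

1. Take only transiently firing neurons wider than 30 µm. A loss of activity can be seen only if fresh mixture gives a clear response. It lowers the threshold of medium–large cells by some half to two-thirds, but that of small putative nociceptors by just a third or less. Testing on small cells could make good stock look dead, or leave weakened stock indistinguishable from fresh.

2. Set aside spare coverslips. Around 40% of suitable cells never reach repetitive firing within the conductance the recording tolerates. Losing them at baseline says nothing about the stock.

3. Bring the cell to −65 mV with constant current. Use 0.5 s steps to identify the smallest spike-evoking current, the rheobase, within 50 pA. This standardises the stimulus across cells.

4. Step to rheobase for 2 s, adding progressively more NaV1.3-like conductance until you see more than three spikes. Divide by capacitance to get a baseline g* that allows for cell size.

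5. Apply stored or fresh mixture at a nominal 10 µM of each component, using a new coverslip for each cell to avoid prior exposure. Include solvent runs of equal length so that drift is not mistaken for activity.

6. Return the cell to −65 mV, re-establish rheobase and find g* again. The old current settings may no longer provide an equivalent test.

7. Score activity as the first g* minus the second. When a cell fires repetitively without help, its second value is zero. Keep it, because excluding strong responders would understate the mixture's activity.

8. Compare stored with fresh scores against an acceptable loss agreed beforehand. If fresh mixture does no better than solvent, check the reagents and recording conditions and repeat. Otherwise, set the expiry at the longest storage time for which activity clearly stays within that limit, and discard older aliquots.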